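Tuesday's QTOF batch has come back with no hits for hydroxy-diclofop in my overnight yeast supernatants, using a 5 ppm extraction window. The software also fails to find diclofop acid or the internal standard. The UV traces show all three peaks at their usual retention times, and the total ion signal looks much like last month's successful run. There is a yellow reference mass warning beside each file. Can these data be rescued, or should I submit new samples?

The data can very probably be rescued. The warning and the missing internal standard suggest that reference mass correction failed, leaving every ion outside your 5 ppm window.

1. Re-extract the internal standard and diclofop acid at 50 to 100 ppm, or inspect the spectra under their UV peaks. Deprotonated diclofop acid should be at m/z 325.004 and hydroxy-diclofop at 340.999, both with a two-chlorine isotope pattern. A similar ppm offset across all three compounds confirms a calibration error.
2. Look for the reference ions. If they are present but weak or shifted, adjust their search window or intensity threshold and recalibrate copies of the files.
3. If they are absent, the reference bottle probably ran dry or its line blocked. Recalibrate each file against the internal standard or known background ions, then use diclofop acid as an independent check before returning to 5 ppm.
4. If your software cannot do that, centre a 10 to 20 ppm window on the observed masses. Retention time and isotope pattern will support the assignment of a known product.

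If the wide search finds nothing, compare polarity, scan range and adduct settings with last month's method. Tell the facility about the warning and ask them to keep your vials cold, since at worst you should only need them reinjected.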